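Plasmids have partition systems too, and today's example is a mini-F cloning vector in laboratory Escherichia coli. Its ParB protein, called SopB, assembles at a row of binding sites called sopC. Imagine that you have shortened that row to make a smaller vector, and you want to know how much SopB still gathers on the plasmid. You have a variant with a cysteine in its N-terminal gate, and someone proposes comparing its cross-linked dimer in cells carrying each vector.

Ask yourselves whether a protein must stay closed just because it closed to load. Bacillus subtilis ParB apparently does not. It crowds around parS, yet its gate barely cross-links in cells. Disable hydrolysis and you get plenty of dimer, much of it independent of parS. Neither version measures loading. We cannot assume SopB behaves identically, but you could test its cross-link using full sopC and no sopC, with a C-terminal cysteine reporter to verify the chemistry.

For your actual question, look at the DNA. Keep hydrolysis normal, fix with formaldehyde and do ChIP-qPCR with anti-SopB serum. Measure sopC, its flanks and a distant chromosomal locus. Divide by input, which accounts for plasmid copy number, and subtract recovery from a vector lacking sopC, kept under selection.

For totals, integrate background-subtracted ChIP-seq signal over everything enriched, ideally with a spike-in. On a small vector, that may be the whole plasmid. You now have relative occupancy, which you can check against the fraction of fluorescent SopB in foci.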